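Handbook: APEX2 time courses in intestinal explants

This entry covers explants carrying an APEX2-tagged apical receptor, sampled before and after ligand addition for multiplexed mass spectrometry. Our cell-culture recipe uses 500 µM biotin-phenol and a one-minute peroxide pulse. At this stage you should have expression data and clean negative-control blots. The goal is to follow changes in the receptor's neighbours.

These data arise wherever radicals react, which can be mainly on matrix micrometres from the receptor. This is inferred for APEX2 from chemistry shared with HRP, so check directly.

1. Image receptor and biotin through the explant, because distant labelling also passes negative controls.
2. Cut substrate progressively towards 10 µM, or shorten the pulse, to limit radical production.
3. Start the time course only when detectable biotin tracks the receptor, since otherwise you may be quantifying matrix.
4. Recalibrate for each preparation and compartment, including endosomes after receptor uptake, because suitable doses differ.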